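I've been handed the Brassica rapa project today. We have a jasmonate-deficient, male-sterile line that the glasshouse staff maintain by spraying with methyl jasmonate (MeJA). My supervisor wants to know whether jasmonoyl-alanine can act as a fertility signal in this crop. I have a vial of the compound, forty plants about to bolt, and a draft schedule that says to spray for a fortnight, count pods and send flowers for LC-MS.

What would I conclude from bare stems? In Arabidopsis, even jasmonoyl-isoleucine (JA-Ile), the established hormone, gives next to no seed when sprayed. Free jasmonic acid does only somewhat better, although MeJA works well. Our maintenance routine therefore tells me nothing about whether a conjugate gets to the anthers.

The evidence for a bud barrier is indirect, and I don't know that it carries over to Brassica. I'll spend eighteen plants finding out: six on 0.1% Tween-20, six on 500 µM JA-Ile, and six on 440 µM MeJA in another compartment, all treated daily for the fortnight. These are borrowed starting doses.

If JA-Ile gives no pods, I'll try introducing it into buds. The alanine conjugate stays in the freezer until JA-Ile works repeatedly, and then gets identical handling alongside those controls. I'll score responding plants and pods per plant.

LC-MS can't shorten this, since grinding whole flowers mixes sepals and spray residue with the anthers. Even a positive will need care, because our line may convert the candidate into JA-Ile.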